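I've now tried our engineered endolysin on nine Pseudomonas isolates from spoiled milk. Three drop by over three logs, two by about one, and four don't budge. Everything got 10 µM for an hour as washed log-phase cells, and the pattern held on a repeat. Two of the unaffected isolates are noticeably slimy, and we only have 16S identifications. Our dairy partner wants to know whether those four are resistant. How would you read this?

I'd tell your partner that the four showed no detectable killing under these conditions, but that it's too early to call them resistant. The pattern is reproducible, but it comes from one dose and one exposure time, and lysins have no agreed resistance breakpoints.

The likeliest explanation is access. Peptidoglycan varies little across Pseudomonas, whereas differences in lipopolysaccharide can greatly change how much enzyme crosses the outer membrane. Exopolysaccharide could trap the enzyme in the slimy pair, though that leaves two unexplained. Proteolysis comes third. Dairy isolates often secrete AprX, but washed log-phase cells should carry little of it.

I'd retest the four alongside one sensitive isolate at 3, 10 and 30 µM, counting at one and four hours. Use about 10^6 CFU/mL in 20 mM HEPES at pH 7.4, with and without 0.5 mM EDTA, and include buffer and EDTA controls. Killing at higher exposure means reduced susceptibility, while rescue by EDTA points to the outer membrane and suggests trying citrate as a food-compatible helper. For the slimy pair, add a salt wash followed by a buffer rinse, since improved killing would implicate the slime.

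If any still don't respond and your enzyme is a peptide fusion, try both Tris and HEPES at pH 7.4 and 8.0 for up to 12 hours with matched controls, since a single buffer can hide killing. Then test for lysis after stripping their outer membranes with chloroform-saturated buffer, and check on a gel whether incubation with live cells clips the enzyme. Either poor entry or clipping would justify a different peptide or linker, while walls that resist digestion call for a second lysin.

Meanwhile, sequence rpoD from all nine, because 16S separates dairy pseudomonads poorly and your pattern may simply follow species. Before promising any coverage, also test a sensitive isolate in cold milk, where calcium and casein can erase a three-log kill seen in buffer.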